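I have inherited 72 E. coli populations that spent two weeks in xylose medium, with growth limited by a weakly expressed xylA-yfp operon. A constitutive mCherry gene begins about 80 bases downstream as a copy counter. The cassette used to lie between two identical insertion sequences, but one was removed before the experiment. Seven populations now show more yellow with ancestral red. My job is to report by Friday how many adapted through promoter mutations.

Xylose rewards extra xylA, but nothing rewards extra mCherry. A duplication that leaves out the red gene is still selected, and being 80 bases away does not guarantee its inclusion. My seven could be amplified.

The missing insertion sequence does not settle it, since duplications also form without repeats. Typical duplication rates are 10^-6 to 10^-2 per cell per generation, against about 10^-10 for a given substitution. If few substitutions help, even far rarer duplications with awkward endpoints can win, and once formed they expand readily. I need to count xylA itself.

1. I will streak all seven and take a bright and an ancestral-looking colony from each, with minimal growth off xylose so that arrays have little time to collapse.
2. I will run qPCR for xylA and a distant single-copy locus, checking that both efficiencies are near 100%. Copy number is 2^(−ΔΔCt), with ΔΔCt being xylA Ct minus reference Ct in the clone, less the same difference in the ancestor. Several ancestral preparations will show how much one copy scatters.
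3. I will sequence the promoter from those very clones, since one clone can carry both changes.
4. I will read yellow fluorescence after brief nonselective growth, so that growth differences do not distort it, subtract background, and divide the fold increase by copy number. Sixfold yellow with six copies would mean amplification alone. Sixfold with two copies would suggest an additional mutation.
5. Any clone with one copy and an unchanged promoter stays unassigned while I look further upstream and for trans-acting changes.

Firm calls will need junction sequences for the amplifications and reconstruction of the promoter changes in the ancestor, so Friday's count will be provisional. I cannot borrow a proportion from elsewhere, because the evidence is narrow and the outcome depends on the starting promoter and the selection.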